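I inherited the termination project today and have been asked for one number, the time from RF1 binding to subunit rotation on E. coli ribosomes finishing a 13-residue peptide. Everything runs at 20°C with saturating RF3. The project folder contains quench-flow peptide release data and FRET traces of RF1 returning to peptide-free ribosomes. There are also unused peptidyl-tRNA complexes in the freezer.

I could add the two existing times, but neither contains the slow activation step that follows real termination. Returning RF1 finds ribosomes already activated, and release takes only about half a second. With this peptide I should expect roughly 15 s, however much RF3 I add.

I'll thaw the unused complexes and time rotation from each ribosome's first RF1 binding, keeping later bindings apart. I need six-minute recordings and dyes lasting around 300 s to catch long waits. I'll also monitor the stage temperature, since warming to 30°C nearly erases the delay.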